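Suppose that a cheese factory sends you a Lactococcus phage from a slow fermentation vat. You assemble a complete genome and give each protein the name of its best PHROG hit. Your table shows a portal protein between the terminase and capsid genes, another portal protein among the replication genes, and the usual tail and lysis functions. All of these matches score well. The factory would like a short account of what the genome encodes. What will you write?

Two portals should catch your eye, because a phage normally needs just one portal gene. A family's name can be wrong however well your protein matches it, so check before copying. Search the distant protein's profile against known structures in pdb70, and read its neighbors. If a broad match and those neighbors agree on another job, assign it as putative and record the old label, since the other gene supplies the portal. If the structures support a portal, keep the name despite its odd location. If the evidence is otherwise conflicting or covers only a small domain, write "function uncertain".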